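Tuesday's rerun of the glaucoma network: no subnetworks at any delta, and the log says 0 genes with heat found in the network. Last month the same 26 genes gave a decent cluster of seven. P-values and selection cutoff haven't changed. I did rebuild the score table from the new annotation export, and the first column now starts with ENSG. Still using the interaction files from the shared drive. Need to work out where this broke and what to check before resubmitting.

The break is almost certainly in the rebuilt score table. It now uses Ensembl gene IDs, while the network's index presumably uses gene symbols. Names are matched as exact text, so none of your genes received any heat, and Tuesday's result says nothing about last month's cluster.

1. Compare the first few lines of the new table, last month's heat file and the network's gene index. Look at the index rather than the edge list, which usually holds only node numbers. Symbols in the two older files confirm the diagnosis.

2. Rebuild the table using the export's symbol column, if it has one. Otherwise, map the IDs through BioMart or the GTF from the same annotation release. For BioMart, strip any version suffix (the dot and trailing digits) first. If the index turns out to use ENSG IDs too, those suffixes are the likely mismatch.

3. Check for unmapped IDs, duplicates and renamed genes. An older network may use retired symbols, which you can resolve through HGNC's previous symbols. With 26 genes, this is quick to do by eye.

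4. Count how many of the 26 match the index. You should get the same number as last month, including all seven cluster members, with the same scores. If the names look right but nothing matches, check the delimiter, quotation marks and stray spaces. R's write.table adds quotes and row names by default.

5. Regenerate any intermediate heat JSON and point the configuration at it, so the job cannot reuse Tuesday's input. Resubmit with last month's settings and check the gene count in the log.

The same seven genes should return, although permutation p-values and automatically chosen deltas may shift slightly. If they don't, run last month's heat file at last month's delta. Recovering the cluster points to a remaining difference in your table, while failure points to changed settings or shared network files.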